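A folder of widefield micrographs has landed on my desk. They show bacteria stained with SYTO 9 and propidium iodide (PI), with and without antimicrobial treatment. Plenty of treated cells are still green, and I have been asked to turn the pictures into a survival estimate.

Most people would count green cells as survivors. However, SYTO 9 also sticks to the cell's edge, where PI cannot dislodge it, so damaged cells apparently emptied of nucleic acids remain as green rings that blur into dots. Unless extracellular PI staining is substantial, I will call green the maximum survival among imaged cells and red the minimum damage. Then I will resolve the green cells by structured illumination and divide only those with filled, PI-free interiors by all cells, rings included. Reports from other labs conflict, so my samples must settle whether rings occur.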